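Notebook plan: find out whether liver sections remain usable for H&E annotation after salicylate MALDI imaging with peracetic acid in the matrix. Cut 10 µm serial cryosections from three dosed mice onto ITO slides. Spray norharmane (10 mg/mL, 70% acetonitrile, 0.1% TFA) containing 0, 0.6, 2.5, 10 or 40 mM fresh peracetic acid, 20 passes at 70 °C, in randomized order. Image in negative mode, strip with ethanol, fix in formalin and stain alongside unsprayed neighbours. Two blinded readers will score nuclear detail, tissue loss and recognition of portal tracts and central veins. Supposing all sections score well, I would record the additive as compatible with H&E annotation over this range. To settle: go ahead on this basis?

Peracetic acid will reach these sections before fixation, so it has an opportunity to alter what the stains bind. Oxidation of proteins and nucleic acids could shift eosin uptake or weaken nuclear staining, and its accompanying acetic acid and hydrogen peroxide could damage red cells. However, any damage that matters for annotation should show up in your scores for nuclear detail and recognition of portal tracts and central veins. A colour shift that leaves those readable would not undermine your claim.

Acid and oxidant might also weaken adhesion to ITO, allowing sections to lift during stripping or staining. You score tissue loss after the complete workflow on that same surface, so this is covered. Acetonitrile, TFA, heat, laser exposure and ethanol can each affect unfixed liver too, but the zero-additive sections share those exposures, and the unsprayed neighbours provide a reference for overall quality. Residual norharmane obscuring the stain would likewise be visible.

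Some peracetic acid will probably evaporate, decompose or react with norharmane during spraying at 70 °C, so the tissue may receive less than the nominal dose. That would matter for a claim about tolerance of a known oxidant exposure. Your claim concerns freshly prepared spray solutions used in this protocol, and those losses are part of the protocol. Oxidation could also alter salicylate signals, lipids or antigens, but you are not drawing conclusions about any of those from the histology.

I would go ahead as planned. I am fairly confident that damage serious enough to compromise annotation would be caught by this design. If all sections score well, it is reasonable to record the additive as compatible with H&E annotation of mouse liver at up to 40 mM in the spray solution under these conditions.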